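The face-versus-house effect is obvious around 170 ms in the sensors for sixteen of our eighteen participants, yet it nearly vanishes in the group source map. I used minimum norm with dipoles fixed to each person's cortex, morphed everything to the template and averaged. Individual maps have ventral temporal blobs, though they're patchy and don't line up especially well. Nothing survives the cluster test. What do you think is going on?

My best bet is sign cancellation. Fixed dipoles on opposite sulcal walls get opposite signs, and folds align imperfectly across people, so averaging signed maps can erase a strong effect. I'd work through these in order:

1. Test for cancellation by averaging the absolute individual contrast maps, rectified before morphing. If a ventral temporal blob appears, that is probably your answer. For statistics, use the magnitude for faces minus the magnitude for houses, with equal trial counts because noise inflates magnitudes. Don't test the absolute difference against zero, since noise alone makes it positive.

2. If the maps remain scattered, differences in functional location are likely. Smooth by about 8 to 10 mm FWHM on the surface after taking magnitudes. A loose orientation constraint of 0.2 also reduces patchiness.

3. If ventral activity is weak or displaced, check coregistration and use dSPM with depth weighting around 0.8, since plain minimum norm favours superficial cortex.

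For more power, restrict the test to an anatomical ventral occipitotemporal mask and a conventional 140 to 200 ms window, reporting this as a revised analysis.

If locations still disagree, define each person's face-responsive region on half their trials and measure the contrast in the other half. Keep all eighteen participants, and you have one paired test that needs no vertex alignment.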